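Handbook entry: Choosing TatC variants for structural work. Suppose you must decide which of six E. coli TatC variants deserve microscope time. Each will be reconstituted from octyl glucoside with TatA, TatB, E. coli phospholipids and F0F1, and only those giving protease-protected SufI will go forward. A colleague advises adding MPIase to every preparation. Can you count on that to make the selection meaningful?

Yes. In this system MPIase restores transport to approximately the modest level of inverted membrane vesicles. Without it, even wild-type protein is essentially inactive, so you would discard good variants.

1. Reconstitute wild type beside the variants, because a weak signal needs a working reference.
2. Combine four parts proteoliposomes with one part MPIase/diacylglycerol liposomes, giving 5% of each relative to final phospholipid. Equal dosing keeps the variants comparable.
3. Freeze, thaw and sonicate three times to fuse the membranes, then extrude through 0.4 µm pores.
4. Fuse another wild-type portion with liposomes carrying only diacylglycerol. This does not restore transport and provides a negative control.
5. Run the ATP-driven assay with twin-lysine, protonophore, no-TatABC and detergent-digestion controls, to distinguish Tat transport from other protease resistance.
6. Add protected precursor to protected mature SufI and divide by input, because imported protein can remain uncleaved.
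7. Subtract background and compare with supplemented wild type. Give the microscope time to variants that transport clearly above their controls.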